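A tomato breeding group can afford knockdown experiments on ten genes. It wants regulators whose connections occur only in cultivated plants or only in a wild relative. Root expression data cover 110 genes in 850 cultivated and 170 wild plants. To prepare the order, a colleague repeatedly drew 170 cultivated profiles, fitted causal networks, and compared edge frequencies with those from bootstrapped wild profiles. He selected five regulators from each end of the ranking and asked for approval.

The five cultivated targets should be selected again before anything is ordered. Each cultivated fit used only a fifth of the available plants. That suppresses false differences from weak shared edges, but it also hides real cultivated-only edges, which is usually the greater loss. Good targets may never have reached his shortlist.

He should draw all 850 cultivated profiles with replacement, refit many times, and score each edge as its frequency in those fits minus its frequency in the full-size wild bootstraps. The leading edges supply the cultivated targets.

For wild targets, his existing score is suitable: wild bootstrap frequency minus frequency in cultivated subsets of 170, drawn without replacement. It sacrifices no wild data and typically gives equal or better AUROC. With only five slots, however, precision matters, so he should also try subtracting the full-size cultivated frequency and compare precision-recall performance on simulations of these group sizes. Those checks must count orientation, because a reversed arrow means knocking down the wrong gene.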